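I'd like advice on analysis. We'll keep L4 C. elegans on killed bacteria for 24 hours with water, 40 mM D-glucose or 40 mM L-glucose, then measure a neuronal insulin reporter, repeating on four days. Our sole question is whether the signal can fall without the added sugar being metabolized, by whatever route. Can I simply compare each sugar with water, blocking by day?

Most people would ask about bacteria fermenting the sugar, but yours are killed. What catches my eye is the nominally inactive analogue, because an analogue that acts will mask a real effect once it is treated as background. Similarly, a control medium change partly suppresses histone marks in Chlamydia-infected cells, leaving less for a drug to reduce.

L-glucose may well lower your reporter, and anyone subtracting that fall as osmotic would underestimate the glucose response. You, however, are subtracting only water and asking only whether metabolism is needed. A fall with L-glucose answers that, whether it comes from osmolarity or from the sugar's chemistry.

So use the analysis you propose. Take plate means, fit treatment with day as a block, and report each sugar's difference from water with a confidence interval. A clear decrease on L-glucose would show that the signal can fall without the sugar being metabolized.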